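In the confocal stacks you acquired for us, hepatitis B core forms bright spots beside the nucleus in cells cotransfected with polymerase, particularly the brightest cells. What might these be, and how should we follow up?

The likeliest explanation is overexpressed core collecting in aggresome-like deposits, perhaps with polymerase, given the position and the bias towards bright cells. Alternatives are capsids on endosomes or multivesicular bodies and, less likely, true assembly sites.

First, check the existing stacks for saturation and plot spot frequency against total core intensity. Then titrate polymerase plasmid down fivefold and tenfold, holding core plasmid and total DNA constant, alongside core alone, and image at 24 and 48 hours. Excess polymerase tends to hold core in the cytoplasm, though it may not explain the spots, so include a dose below a fifth of the core plasmid's mass.

Co-stain for polymerase, p62, vimentin and gamma-tubulin. A p62-positive deposit caged in vimentin at the centrosome indicates an aggresome, whereas CD63 overlap suggests endosomes. If spots persist in dim cells without either pattern, try a capsid-specific antibody and an assembly-defective core. Meanwhile, score localisation in moderate expressers, using one intensity cutoff throughout.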